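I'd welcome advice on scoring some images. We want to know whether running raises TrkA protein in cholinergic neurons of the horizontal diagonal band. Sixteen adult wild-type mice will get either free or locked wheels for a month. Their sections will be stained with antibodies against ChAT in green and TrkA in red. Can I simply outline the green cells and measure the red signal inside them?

Neurons fluoresce either through a genetic label or because a stain binds something they contain. Trouble arises with Vgat-IRES-Cre reporter crosses, which can also mark most basal forebrain cholinergic neurons, judging from one reporter. Adult virus largely avoids that, while ChAT-Cre crosses usually match virus. Because labs' results vary, Cre labels get checked by ChAT staining.

Your mice are wild-type, and your green signal is already ChAT staining, so recombination plays no part. Outline the green cells, measure background-subtracted red intensity, and compare per-mouse averages between the wheel groups.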